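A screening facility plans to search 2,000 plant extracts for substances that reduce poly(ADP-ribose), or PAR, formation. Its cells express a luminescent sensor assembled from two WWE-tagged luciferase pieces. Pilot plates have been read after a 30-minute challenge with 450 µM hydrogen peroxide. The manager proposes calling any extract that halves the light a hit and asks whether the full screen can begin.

Question 1. What must be settled before choosing a hit threshold?

Answer. The challenge must produce a signal that extracts can meaningfully reduce. This sensor brightens across roughly 12.5–50 µM peroxide, while stronger treatment suppresses its output. At 450 µM, little induced light may remain, so real inhibitors could go unnoticed. The screen should wait.

Question 2. How should the facility select a replacement dose?

Answer. It should run 30-minute exposures in twofold increments between about 3 and 200 µM, plot mean treated counts over mean vehicle counts, and select a strong response before the curve turns over. The likely choice is 25 or 50 µM, but evidence for that range is limited, so the titration must use the screen's own cells, density and medium. Known PARP and PARG inhibitors should move the signal down and up, respectively.

Question 3. At the new dose, does halving the light prove that an extract lowers PAR?

Answer. No, because the extract could impair the luciferase readout. It must also be tested in matched cells bearing the nonbinding WWE mutation R163A. Extracts that remove the sensor's increase while sparing the mutant advance. Those that darken both are recorded as interference.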